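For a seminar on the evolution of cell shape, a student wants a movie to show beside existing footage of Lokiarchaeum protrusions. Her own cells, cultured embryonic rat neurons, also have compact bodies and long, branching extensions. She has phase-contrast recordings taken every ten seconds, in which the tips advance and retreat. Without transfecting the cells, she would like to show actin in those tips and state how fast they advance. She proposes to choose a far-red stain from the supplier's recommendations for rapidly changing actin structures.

Question 1. How do movies of this kind come about, and what do they record?

Answer. A microscope photographs the same living cell at fixed intervals while actin assembly and disassembly help reshape its tips. Phase contrast records the outline, which is enough to measure movement. A cell-permeable fluorescent probe adds the location of actin filaments, provided that it enters the cell and binds them. The brightness therefore depends on the pairing of probe and organism as well as on the amount of actin.

Question 2. When would the supplier's recommendation be a poor guide, and is it one here?

Answer. It is unreliable for Asgard archaea, whose actin differs considerably from that of eukaryotes. Living Lokiarchaeum is barely stained by FastAct_X or SiR-actin, although original FastAct labels it at the cost of slower protrusions. This student is staining rat neurons, and the archaeon appears only in the neighbouring footage. Guidance developed for mammalian cells applies directly, so her proposal is sound.

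Question 3. What should she do, from staining to a reported speed?

Answer. She should follow the ordinary procedure.

1. Select a probe intended for dynamic mammalian actin, such as FastAct_X.
2. Dilute it in the neurons' usual medium and incubate as the supplier directs, leaving a sister dish unstained.
3. Keep both dishes at 37 °C with the carbon dioxide supply or buffering that their medium needs.
4. Record the far-red channel every few seconds, using the least dye and light that show the tips clearly.
5. Correct for drift, draw a kymograph along each extension, and calculate speed as distance advanced divided by time.
6. Compare with phase-contrast movies of the sister dish, as for any live stain, and lower the dose if movement differs.

If the dishes agree, she can report the speed from her fluorescent movie.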